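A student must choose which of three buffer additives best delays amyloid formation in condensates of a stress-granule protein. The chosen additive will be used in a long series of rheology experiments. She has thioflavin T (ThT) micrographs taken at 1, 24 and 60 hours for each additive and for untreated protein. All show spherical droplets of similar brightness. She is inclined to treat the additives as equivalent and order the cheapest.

**1. Do the images justify a tie?**

No. Condensates can fluoresce before any amyloid exists and look no different after it develops, so effective and useless additives could give matching pictures. The generality of this behaviour is uncertain, and imaging needs checking against bulk kinetics for her protein.

**2. What should determine the ranking?**

She should compare whole-well ThT half-times. Starting at mixing, she records sealed wells every 15 minutes under identical temperature and agitation, subtracting a matched dye-and-additive blank. For each clear rise, she computes f(t) = (F(t) − F0)/(Fplateau − F0), where F0 is the fresh-droplet reading, and locates f = 0.5. The best candidate delays this point most across independent preparations while preserving droplets. Two-phase traces get two half-times, and traces still climbing need more time.

**3. What must she verify before ordering?**

Negative-stain electron microscopy of fresh and aged samples should link each rise to new, unbranched fibrils. A flat trace means only that no conversion was detected. If fibrils appear despite it, she needs an electron microscopy time course to rank that additive.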